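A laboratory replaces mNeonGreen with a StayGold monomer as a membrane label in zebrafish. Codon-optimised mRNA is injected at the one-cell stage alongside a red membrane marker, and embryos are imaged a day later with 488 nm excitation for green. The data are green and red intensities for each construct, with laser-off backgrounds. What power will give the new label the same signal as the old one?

Below saturation, background-subtracted green signal is G ∝ P × d × f × b, where P is power, d is injected dose, f is fluorescent protein present per dose, and b is molecular brightness at 488 nm. Purified-protein values supply only b, so even discounted predictions can underestimate power twofold. Red signal R tracks d. At fixed settings, therefore, B = mean(G/R)candidate / mean(G/R)mNeonGreen captures f × b, and Pnew = Pold/B.

Expect B near 1 for mStayGold, near 0.5 for StayGold-E138D and below 1 for mBaoJin, and confirm these locally. Their advantage is photostability.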